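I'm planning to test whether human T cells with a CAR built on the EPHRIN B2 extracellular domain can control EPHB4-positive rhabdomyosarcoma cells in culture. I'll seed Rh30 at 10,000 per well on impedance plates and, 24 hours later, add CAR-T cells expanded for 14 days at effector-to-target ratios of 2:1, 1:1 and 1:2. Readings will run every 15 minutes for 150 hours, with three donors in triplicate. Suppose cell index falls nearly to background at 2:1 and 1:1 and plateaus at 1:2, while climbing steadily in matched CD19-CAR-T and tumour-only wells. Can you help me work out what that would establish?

EPHRIN B2 is the natural ligand for EPHB4, so the CAR could signal into Rh30 cells as well as recognise them. If that stimulated growth, though, it would raise cell index and make you underestimate killing. It could not produce a fall to near background, so any such stimulus is clearly outweighed at 2:1 and 1:1. The plateau at 1:2 needs no special explanation, since fewer effectors can roughly balance tumour growth.

T cells contribute little impedance, so the trace mainly follows adherent tumour cells. Continued growth with matched CD19-CAR-T cells argues against alloreactivity, medium exhaustion or general T-cell activity as the cause of the decline.

If consistent across your three donors, the result would establish that these cells exert CAR-dependent, dose-dependent control of Rh30 in culture. They nearly eliminate the adherent tumour population at 2:1 and 1:1, as expected from killing, and hold its net growth in check at 1:2 for the duration of the recording.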